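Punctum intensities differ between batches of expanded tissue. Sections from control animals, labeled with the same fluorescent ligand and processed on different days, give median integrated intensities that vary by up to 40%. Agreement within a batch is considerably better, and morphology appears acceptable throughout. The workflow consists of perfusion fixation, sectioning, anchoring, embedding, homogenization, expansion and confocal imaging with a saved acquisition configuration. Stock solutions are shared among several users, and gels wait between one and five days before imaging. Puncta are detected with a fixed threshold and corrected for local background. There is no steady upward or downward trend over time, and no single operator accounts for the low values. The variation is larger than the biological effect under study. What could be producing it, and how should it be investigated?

My first suspect is variable dye retention from aging anchoring stock or inconsistent homogenization, followed by signal loss during storage, differing expansion and laser fluctuations. Plot existing intensities against stock age and waiting time, then test adjacent sections from one brain:

- Compare fresh and shared anchor, holding homogenization time and temperature constant. If fresh wins, adopt dry, single-use aliquots.
- If twofold expansion suffices, try skipping homogenization, which can release labeled protein. Use light anchoring and a high-acrylamide, low-acrylate gel (2.7 M and 0.2 M, with 0.2 mg/ml bis), then expand in pure water. Unsoftened brain cracks in some recipes, so check one section first.
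- Image separate fields on days one and five. If signal falls, store gels cold and dark in PBS and expand just before imaging.
- Measure each gel's expansion factor, and standardize washes and imaging depth.
- Image reference beads each session, because saved settings do not guarantee constant power.

Also reanalyze with a noise-scaled threshold, since a fixed one selects different puncta as brightness changes. Whatever the cause, balance experimental groups within batches and normalize to a shared reference section.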